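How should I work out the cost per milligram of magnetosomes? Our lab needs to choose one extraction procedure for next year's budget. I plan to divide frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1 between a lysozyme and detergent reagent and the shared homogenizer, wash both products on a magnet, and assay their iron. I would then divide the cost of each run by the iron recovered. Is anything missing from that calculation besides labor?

Budget for the homogenizer, and cost the reagent route only after checking its product for whole cells. Use one pass at 10 kpsi and 4°C, with cells at 10% (w/v) in 50 mM HEPES, 5 mM EDTA, pH 7.4.

Your denominator is the weak point. At about 90% enzymatic lysis, intact MSR-1 stays with the product through ten magnetic washes and a 60% sucrose cushion. That product also contains more iron than a mechanical one. The excess may be inside those cells, which would make the reagent look cheaper per milligram than it is.

To check, disperse each product and count cells by phase contrast together with a DNA stain, since damaged cells can lose their DNA. Confirm that you can recover a known number of added cells. Multiply the total count by the starting culture's iron per cell to get a ceiling on their contribution.

If that ceiling covers much of the iron gap, or clumps could conceal cells, re-extract mechanically and cost that route. Otherwise, divide cost by the iron as measured, with no adjustment for percent lysis.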